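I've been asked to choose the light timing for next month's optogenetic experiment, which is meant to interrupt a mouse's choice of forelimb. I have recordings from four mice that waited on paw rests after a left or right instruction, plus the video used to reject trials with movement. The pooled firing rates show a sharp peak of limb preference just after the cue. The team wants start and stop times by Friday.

I should decode the instructed limb from the accepted trials' video before targeting that peak. Twitches too small for rejection can generate such tuning, so we could end up silencing their feedback. For each mouse, I'll reference paw motion to a pre-cue baseline and compare cross-validated linear discriminant accuracy with shuffled labels throughout the cue and delay. I'll then choose the window from mice whose motion is uninformative. If they lack the peak, or no mouse qualifies, I'll tell the team it may be movement-related and is a doubtful target.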